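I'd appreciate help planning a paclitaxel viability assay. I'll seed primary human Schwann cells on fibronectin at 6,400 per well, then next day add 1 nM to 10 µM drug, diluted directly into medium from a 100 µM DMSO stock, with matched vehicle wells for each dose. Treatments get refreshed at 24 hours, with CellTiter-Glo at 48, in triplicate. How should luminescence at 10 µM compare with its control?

Following the drug from stock to well, reaching 10 µM from 100 µM takes a tenfold dilution, so your top dose and its vehicle control both contain 10% DMSO. The 1 µM wells contain 1%, and the 100 nM wells contain 0.1%.

That solvent matters because the luminescence comes from ATP in living cells. Primary cells generally tolerate about 0.1% DMSO and may be stressed around 1%, while 10%, roughly 1.4 M, damages membranes and should kill most of them over 48 hours at 37 °C. Cells that detach will be removed at the 24-hour refresh, and the remainder get another dose of solvent. ATP from dead cells is rapidly degraded, leaving little for the reagent to detect. Matched vehicle wells can correct for a modest solvent effect, but here the control loses nearly all the signal against which you would measure the drug.

Paclitaxel could also precipitate or stick to plastic near the top dose, lowering the free concentration. That might affect the shape of a corrected curve, but it cannot change this comparison, since the solvent is lethal either way.

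I therefore expect both the 10 µM wells and their matched controls to read near background, far below medium-only cells. Their ratio will be unstable and could land near 100%, falsely suggesting that paclitaxel is harmless. Make a 10 mM stock instead, dilute it serially in DMSO, and add each dilution at 1:1,000 so that every well contains 0.1%. Include medium-only cells to confirm vehicle tolerance and cell-free wells for background. With that change, I would expect 10 µM to give a partial reduction relative to vehicle, since paclitaxel mainly affects dividing cells and primary Schwann cells cycle fairly slowly.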